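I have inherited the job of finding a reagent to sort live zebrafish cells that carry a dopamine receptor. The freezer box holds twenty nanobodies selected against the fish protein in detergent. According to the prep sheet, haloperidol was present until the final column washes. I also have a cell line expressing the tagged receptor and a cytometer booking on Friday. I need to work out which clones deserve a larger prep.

The obvious start is to stain in plain buffer and keep the bright ones. But that could lose extracellular clones that grip receptor and drug together, which can emerge despite column washes. I will run all twenty with vehicle, haloperidol itself, an agonist, and two unrelated antagonists, alongside equally treated receptor-negative cells. Each ligand must stay near 99% occupancy, about 100 times its Kd, from preincubation through acquisition. Any rescued clone would also need its drug in my sorting buffer. I will leave consistent negatives unassigned until I try permeabilized cells.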